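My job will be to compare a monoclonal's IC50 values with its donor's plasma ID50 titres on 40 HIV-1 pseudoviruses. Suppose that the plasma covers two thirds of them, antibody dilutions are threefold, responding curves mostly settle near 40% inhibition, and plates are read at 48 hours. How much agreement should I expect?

I would be applying a pass-or-fail rule before examining the failures. Rules modelled on typical positives lose the unusual ones wholesale. Plant genome searches do this when they reject every short upstream reading frame found fused to its main gene, although real regulators can be fused too.

My rejects would be viruses stalled at 40%, so I expect poor agreement even if the antibody shares the plasma's specificity. More antibody won't lift a plateau.

I'll fit with the plateau free and score every virus at absolute 20% inhibition, requiring reproducible dose dependence. An irrelevant antibody should never cross that line, and weak neutralizers should stay narrow. Then I'll compare IC20 with ID50, where shared specificity predicts overlapping calls and a strong negative rank correlation.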